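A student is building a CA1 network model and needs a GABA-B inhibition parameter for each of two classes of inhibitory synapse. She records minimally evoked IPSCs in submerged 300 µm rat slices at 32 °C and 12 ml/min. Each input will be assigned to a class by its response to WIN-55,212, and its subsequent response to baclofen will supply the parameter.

**Why could a standard 10-minute WIN application bias her model?**

Suppression would persist into the baclofen measurement, and reversing it with an antagonist would leave CB1 receptors occupied.

**What should she do instead?**

She should deliver 1 µM for 2 minutes under the same fast perfusion, then rinse without antagonist for around 5 minutes. A submaximal drop suffices for sorting inputs.

**When can baclofen begin?**

It can begin once mean amplitude has settled within its original range. Recovery is not widely established, so she must confirm it in each cell, rinsing longer or excluding those that stay depressed.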